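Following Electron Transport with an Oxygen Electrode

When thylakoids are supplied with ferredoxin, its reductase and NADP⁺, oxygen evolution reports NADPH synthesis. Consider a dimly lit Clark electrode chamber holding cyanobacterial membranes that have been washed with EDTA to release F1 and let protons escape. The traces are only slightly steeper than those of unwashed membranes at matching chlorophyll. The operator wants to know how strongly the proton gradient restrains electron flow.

These slopes understate the restraint, because the wash also removes light-collecting phycobilisomes. In a dim chamber, that loss shrinks a roughly twofold acceleration to about a third extra, and stronger washes appear to achieve nothing.

Restore light capture before comparing traces. After thorough stripping in 10 mM EDTA, wash twice with 10 mM MgCl₂ replacing the chelator. Give both preparations purified phycobilisomes, leave them for 20 minutes in the dark, and spin away unbound material. Use enough that more brings no increase. The stripped sample should now approach the reconstituted control uncoupled with FCCP.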